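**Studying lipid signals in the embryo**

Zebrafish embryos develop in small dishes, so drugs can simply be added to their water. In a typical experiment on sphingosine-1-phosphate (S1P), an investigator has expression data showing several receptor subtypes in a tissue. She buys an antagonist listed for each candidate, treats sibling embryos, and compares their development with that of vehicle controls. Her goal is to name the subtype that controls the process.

The receptors here belong to a fish, whereas the antagonists were classified in mammals. That difference can yield a wrong target, several targets or no effect. TY52156, nominally an S1PR3 antagonist, acts selectively on zebrafish S1pr1 at 100 µM. VPC23019, nominally directed at S1PR1 and S1PR3, apparently blocks S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. The S1PR2 antagonist JTE013, at 50 µM, can be expected to resemble vehicle against excess S1pr2. Receptor divergence and poor uptake are possible but untested explanations.

An antagonist is therefore chosen by what it rescues. Inject each receptor's mRNA into a separate batch of one-cell embryos, beginning with 150–300 pg for s1pr1, 20 pg for s1pr2 and 300 pg for s1pr3a or s1pr5a. Once the phenotypes are reproducible, expose portions of every batch to each drug or vehicle between 5.5 and 24 hours post fertilization. A suitable treatment lowers the proportion of abnormal embryos for the intended receptor only.

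The evidence for these assignments is slender and purely phenotypic, so the final conclusion needs genetic confirmation.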